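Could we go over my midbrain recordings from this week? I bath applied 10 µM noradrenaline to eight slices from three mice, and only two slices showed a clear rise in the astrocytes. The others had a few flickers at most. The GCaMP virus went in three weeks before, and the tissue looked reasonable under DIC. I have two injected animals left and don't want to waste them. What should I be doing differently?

I'd first suspect oxidized or poorly delivered drug, then unhealthy astrocytes or weak expression, which DIC won't reveal. Three weeks is normally enough for the virus. It could also be biology. If you're in the VTA, 10 µM can activate nearly every astrocyte soma, but some preparations barely respond, for unknown reasons, so check yours with controls.

1. Before using another mouse, check whether the two responders shared an animal, a location or fresher drug. Reanalyze with small ROIs, since whole-cell averages hide responses in processes, and time your bath exchange with dye.

2. Dilute noradrenaline just before use, protect it from light, and include about 100 µM ascorbate in both drug and control ACSF.

3. With the first mouse, image at 32 to 34 °C, at least 30 µm deep. Apply 10 µM for three minutes, wash for fifteen, then try 50 µM. Start some slices at 50 µM, since responses can desensitize.

4. Finish every slice with 100 µM ATP. A strong ATP response with little to fresh noradrenaline points to low adrenergic sensitivity. ATP can be weak even in healthy VTA, so if both fail, check the indicator with 5 to 10 µM ionomycin. If slice health remains in doubt, try NMDG recovery for the last mouse.

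5. Test the same solution on cortex or hippocampus, using Fluo-4 AM if neither expresses GCaMP. A response there clears the drug.

If the controls work, keep the protocol for the last animal and report the fraction of cells responding per mouse.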